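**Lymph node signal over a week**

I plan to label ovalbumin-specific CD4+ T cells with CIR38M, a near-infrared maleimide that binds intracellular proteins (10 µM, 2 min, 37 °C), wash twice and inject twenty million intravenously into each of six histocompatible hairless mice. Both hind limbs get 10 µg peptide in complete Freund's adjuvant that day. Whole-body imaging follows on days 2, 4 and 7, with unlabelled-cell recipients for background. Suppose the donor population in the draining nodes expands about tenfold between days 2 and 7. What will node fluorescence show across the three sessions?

The step your background mice cannot check is the conversion of fluorescence into cell number. You load a fixed amount of dye before injection, and the cells make no more. Each division shares it between two daughters, so a tenfold expansion within the node gives ten times as many cells, each about a tenth as bright. The camera sums their light and sees about the same total. This follows directly from the labelling method, and could make a vigorous response look stalled while every control looks fine.

You might worry that the daughters become too dim to detect and drop out of the measurement. Tenfold expansion is only three to four divisions on average, though, and whole-body imaging has no per-cell detection threshold. Dim cells still contribute to the regional sum, so dilution alone removes no signal.

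What changes that sum is dye entering or leaving. Recruitment of more labelled cells adds signal, especially early, while emigration, clearance of dead cells and turnover of labelled proteins remove it. A tenfold rise would require roughly ten times the day 2 dye content to arrive and stay. That is unlikely, since much recruitment will already have happened and activated cells begin leaving after a few days.

Expect nodes above background on day 2, similar or moderately brighter on day 4 as recruitment continues, and level or dimmer by day 7. The exact shape depends on trafficking and dye loss, but it will not show the tenfold expansion, and a late fall would not establish contraction. Use the images to locate the label. To measure expansion, count congenically marked donor cells from nodes in separate cohorts at each time, or use an inherited reporter such as luciferase.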